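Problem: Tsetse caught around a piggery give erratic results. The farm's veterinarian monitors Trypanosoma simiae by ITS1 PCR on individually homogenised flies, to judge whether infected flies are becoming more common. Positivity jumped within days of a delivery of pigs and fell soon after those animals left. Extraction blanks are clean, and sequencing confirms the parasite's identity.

Likely cause: The homogenates may be reporting parasites in the pigs' blood. Ingested trypanosome DNA reportedly survives up to eight days in a fly's abdomen, spanning two or three meals, but clears from its head within a day. Sequencing cannot tell this material from infection.

Remedy: Take the head and proboscis off each new fly with an unused blade, and keep the abdomen out of the extraction. Crush the frozen head, purify on a column, elute in about 60 µL and repeat the assay. Confirm negatives with a tsetse PCR. Start a new baseline, since the old percentages are not comparable.

The same DNA can be screened for Sodalis, T. vivax, T. congolense and T. brucei. The last turns up much more often than its life cycle would suggest.

Limits: The clearance times are preliminary and should not be assumed exact for T. simiae. Run paired heads and abdomens on a subset, and use dissection to investigate midgut infections. A positive head may still reflect feeding within the past day.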